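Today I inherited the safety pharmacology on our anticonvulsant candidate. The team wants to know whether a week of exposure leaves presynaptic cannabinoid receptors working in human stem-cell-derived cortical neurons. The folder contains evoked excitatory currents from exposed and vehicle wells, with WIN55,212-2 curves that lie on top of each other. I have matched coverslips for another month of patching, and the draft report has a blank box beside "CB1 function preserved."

I can't tick that box yet. WIN is efficacious enough to work through a small share of the receptors, which probably explains how its potency and maximum can both survive a severe loss of endocannabinoid signaling. My answer has to rest on the natural ligand, 2-AG, and on a partial agonist, THC, which has little receptor reserve to draw on.

Most coverslips will go to those two. I'll start 2-AG at 0.1–10 µM in exposed and vehicle sister wells, adjusting until each curve levels off. A control EC50 near 0.4 µM is only a starting guess for human cells. THC will span 0.01–1 µM. I'll hold stimulation at 0.1 Hz, since driving synapses faster blunts partial agonists, and run WIN alongside at that rate.

For each cell, percent inhibition is 100 × (1 − drug amplitude/baseline amplitude). Logistic fits will give me EC50s and maxima to compare. Should THC responses be too shallow to fit, I'll use two-way ANOVA on the concentrations common to both groups.

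A weak 2-AG response might reflect quicker breakdown. In that event I'll repeat a submaximal dose in 1 µM JZL184, verifying the block by prolonged depolarization-induced suppression of excitation. A gap that survives would count against degradation. For specificity, I'll probe A1 receptors with both partial and full agonists: 30 nM capadenoson and 10 nM cyclopentyladenosine.

If 2-AG and THC both weaken, I'll report reduced CB1 function despite the WIN data, with no claim about receptor number, since coupling could have changed. If all three match vehicle, I'll tick the box for excitatory synapses only. Inhibitory ones need separate recordings.

Support for this concern is slim and inconsistent between labs, so I need the side-by-side comparison to learn whether it holds in our line.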